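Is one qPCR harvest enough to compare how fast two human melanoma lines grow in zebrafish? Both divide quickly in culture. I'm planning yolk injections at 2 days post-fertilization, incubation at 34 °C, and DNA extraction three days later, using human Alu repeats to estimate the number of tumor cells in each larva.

You could end up ranking survival instead of growth. At 34 °C, human melanoma shrinks by about a third in yolk between days 1 and 3, yet more than doubles in the perivitelline space. The reason is unresolved, and one harvest won't reveal the direction of change.

Experience differs between labs, so first label both lines and image them daily at both sites at 34 °C. Use final/initial unless burden peaks, in which case report peak/initial and final/peak. If only perivitelline grafts grow, run your qPCR comparison there, adding a day 0 harvest.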